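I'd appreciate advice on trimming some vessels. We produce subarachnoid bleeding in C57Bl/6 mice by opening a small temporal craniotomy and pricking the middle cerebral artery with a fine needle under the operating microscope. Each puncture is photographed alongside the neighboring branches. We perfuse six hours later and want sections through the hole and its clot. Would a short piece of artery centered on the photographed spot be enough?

Yes, that will be enough. Sampling has to start back at the carotid canal when a filament is pushed unseen up the internal carotid, because in C57Bl/6 mice it usually appears to pierce the wall near a sharp bend before the bifurcation. Your needle entered from outside while you watched, so nothing had to negotiate that bend and the site is known.

Match the branches to each photograph, excise the segment with its clot and a margin at either end, and section serially. Confirm that intact vessel flanks the hole.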